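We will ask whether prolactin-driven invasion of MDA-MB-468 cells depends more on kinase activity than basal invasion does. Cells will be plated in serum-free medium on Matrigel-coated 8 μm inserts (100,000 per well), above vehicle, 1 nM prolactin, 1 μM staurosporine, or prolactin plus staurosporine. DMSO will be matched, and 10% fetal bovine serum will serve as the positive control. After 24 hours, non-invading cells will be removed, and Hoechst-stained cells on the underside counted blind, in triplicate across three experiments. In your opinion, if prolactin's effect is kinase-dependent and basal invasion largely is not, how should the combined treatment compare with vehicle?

Let's start with what we count, which is nuclei on the underside of a membrane. To contribute one, a cell has to survive, attach, cross the Matrigel and remain attached through staining. Losing any of those steps looks like inhibited invasion.

Now we add 1 μM staurosporine. It starts in the lower well, but a small molecule readily diffuses through the gel, so our cells are exposed for most of the 24 hours. That concentration is routinely used to induce apoptosis, which typically begins within several hours, and these cells have no serum to support them. Could the loss be small enough to ignore? If prolactin doubled invasion, for example, losing half the cells would erase its apparent effect. We should expect most cells to be dead or dying by the end. Survivors will also move poorly, because staurosporine inhibits kinases needed for adhesion and contraction.

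So imagine that prolactin's effect, and basal invasion too, needed no kinase activity at all. We would still see nearly empty membranes in both staurosporine groups, because dying cells round up and detach. Matched DMSO and the serum control would look fine, since neither contains the drug. Hoechst might reveal some condensed or fragmented nuclei, but we wipe away most of the evidence with the upper cells.

On paper, our hypothesis predicts that the combination returns to about the vehicle level. In practice, we should expect it to fall far below vehicle, probably near zero and similar to staurosporine alone, whether or not the hypothesis is true. To make the comparison meaningful, we need a more selective inhibitor, such as one against JAK2, at a dose that blocks prolactin-induced STAT5 phosphorylation while preserving viability and attachment for 24 hours without serum. A return to vehicle level, with little effect of inhibitor alone, would then support a selective dependence on that kinase.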